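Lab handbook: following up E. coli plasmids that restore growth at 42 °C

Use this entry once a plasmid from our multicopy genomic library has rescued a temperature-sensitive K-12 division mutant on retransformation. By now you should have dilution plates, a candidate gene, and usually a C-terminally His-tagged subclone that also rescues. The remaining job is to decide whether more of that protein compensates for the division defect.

1. Spot the full-length, untagged gene, with native flanks in the same vector, beside the library plasmid, tagged subclone and empty vector. Only this clone is sure to test extra normal protein.

2. Sequence both library junctions and translate to the first stop, recording residues lost and gained. An insert ending inside the gene adds a vector-encoded tail. A tag also alters that end, so both plasmids could rescue as mutants.

3. Record dosage suppression only if the untagged gene rescues comparably. Otherwise, name the exact alleles that worked, because the normal protein may do nothing.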